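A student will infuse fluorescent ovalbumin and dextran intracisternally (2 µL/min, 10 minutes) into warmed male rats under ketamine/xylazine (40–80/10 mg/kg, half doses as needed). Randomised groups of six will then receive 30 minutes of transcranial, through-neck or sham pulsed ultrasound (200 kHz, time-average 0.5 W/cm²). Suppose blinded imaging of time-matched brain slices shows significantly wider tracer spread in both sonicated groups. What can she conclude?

She can conclude that pulsed ultrasound, applied through either the skull or the neck, increases the spread of cerebrospinal fluid tracers into the brain in male rats under ketamine/xylazine.

The causal reading is justified because the animals are randomised, receive the same infusion and are compared with shams at the same time point by blinded imaging. Any effect of the infusion volume or handling is shared by all three groups.

Anaesthetic depth, heart rate and breathing do influence cerebrospinal fluid transport, so the flexible dosing deserves a thought. To explain the result, however, it would have to favour transport systematically in both sonicated groups over the shams. All the rats are warmed, anaesthetised for the same period and topped up by the same rule, and randomisation distributes differences in starting dose and sensitivity by chance. That variation mainly adds scatter, which the statistical test already takes into account and which makes a difference harder to detect. Large cardiorespiratory changes are also unlikely at this modest intensity. If sonication did shift pulse or breathing enough to help move tracer, that would be part of how the treatment works, and ultrasound would still be the cause.

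The comparison does not identify the mechanism or establish that the two routes are equally effective, but she can report that each widened tracer distribution relative to sham, giving the effect size and confidence interval for each.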